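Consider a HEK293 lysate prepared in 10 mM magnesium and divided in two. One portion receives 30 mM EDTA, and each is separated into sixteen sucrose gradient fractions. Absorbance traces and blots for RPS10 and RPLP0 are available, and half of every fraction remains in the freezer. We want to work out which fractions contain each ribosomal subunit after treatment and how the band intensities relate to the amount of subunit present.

A band contains both subunit-bound and released protein. Let r be the released share, S(i) the share of subunits in fraction i, and L(i) the share of released material there. The protein's distribution is then

P(i) = (1 − r) × S(i) + r × L(i).

Reading a blot as a subunit profile assumes that r is near zero. EDTA breaks that assumption by withdrawing the magnesium that stabilizes rRNA folding. For RPS10, r appears to approach one, so P reduces to L, a peak at the top that says nothing about subunit position. For RPLP0, r is intermediate, giving two pools.

It follows that S must be measured independently. Extract RNA from every fraction and locate intact 18S and 28S in each gradient.

To estimate r, divide each full-length band's unsaturated signal by the proportion of its fraction loaded. Sum these values over light fractions lacking the matching rRNA, including the loading zone, and divide by the sum over all fractions. Compare with the untreated portion, since near-total release is a qualitative expectation with limited support.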